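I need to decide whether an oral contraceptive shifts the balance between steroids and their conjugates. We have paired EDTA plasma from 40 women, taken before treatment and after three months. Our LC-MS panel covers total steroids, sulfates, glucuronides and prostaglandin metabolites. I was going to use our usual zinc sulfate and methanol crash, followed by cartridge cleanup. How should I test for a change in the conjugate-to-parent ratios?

Analyze within-woman changes in log ratios, but digest the plasma before crashing it. Estrogen-containing contraceptives raise binding proteins, and bound steroid lost in the pellet could imitate altered conjugation. Phosphoric acid is an unreliable remedy that can decrease recovery.

Mix 500 µL of plasma with internal standards. Add proteinase K to 0.4 mg/mL and CaCl2 to 5 mM, and shake for 15 minutes at 37 °C without acid. Follow with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Shake cold and centrifuge cold at 3,200 × g, for 10 minutes each. Dilute 750 µL of supernatant with 450 µL of water and load onto conditioned HLB. Wash with water and then 5% acetonitrile, and elute with acetonitrile.

The benefit has not been widely replicated. First compare native yields with and without enzyme in baseline and treatment pools, using raw areas because internal standard correction masks losses.

Then run paired t-tests on the log ratios, adjust for multiple testing and report fold changes with confidence intervals.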